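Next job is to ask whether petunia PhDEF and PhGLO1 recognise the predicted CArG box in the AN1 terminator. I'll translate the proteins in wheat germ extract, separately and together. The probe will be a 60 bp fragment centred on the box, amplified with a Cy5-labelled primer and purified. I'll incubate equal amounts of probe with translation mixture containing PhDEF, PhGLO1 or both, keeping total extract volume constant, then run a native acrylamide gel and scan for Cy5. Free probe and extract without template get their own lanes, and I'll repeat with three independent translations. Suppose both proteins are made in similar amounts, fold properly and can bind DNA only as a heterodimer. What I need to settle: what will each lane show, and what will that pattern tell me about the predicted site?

Your scan follows only the Cy5-labelled DNA, so a band moves up when something holds the probe throughout the run. Since these proteins bind only as a heterodimer, the question is whether anything else could supply a partner or produce a shift.

Wheat germ extract contains its own DNA-binding proteins, and conceivably wheat MADS proteins. To mislead you, one would have to be abundant enough, and compatible enough with a petunia subunit, to give a substantial complex. That is unlikely, and your single-protein lanes would reveal it. General extract binding would also appear without template, at comparable strength because extract volume is constant. Including poly(dI-dC) or similar carrier DNA should keep that background low.

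The other consideration is that the probe contains about 50 bp besides the box. A shift locates binding to the fragment, so it could in principle reflect a flanking sequence. A central CArG box is much the likeliest target for a MADS dimer, though, unless the flanks contain another similar motif. A probe with the box mutated would establish that directly.

I expect the probe-only lane to show one fast band. The no-template, PhDEF-only and PhGLO1-only lanes should show that same free probe, perhaps with faint shared background bands. Provided the predicted box is a functional site, as I would expect, the lane with both proteins should show an additional, slower band with some depletion of free probe. Translate the two together for that lane, as planned, to favour dimer formation. This pattern would show that PhDEF and PhGLO1 jointly bind the AN1 terminator fragment in vitro and would support the predicted site. Loss of the shift with the mutated box would assign binding to the motif itself, while occupancy and regulation of AN1 in petals would need evidence from the plant.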